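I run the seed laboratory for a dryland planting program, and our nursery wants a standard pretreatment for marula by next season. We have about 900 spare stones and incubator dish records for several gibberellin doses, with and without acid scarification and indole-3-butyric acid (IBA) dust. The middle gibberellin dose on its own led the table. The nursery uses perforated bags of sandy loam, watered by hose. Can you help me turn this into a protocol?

Use the time before next season to choose the treatment in those bags, and keep acid and IBA among the candidates. Gibberellin alone can lead in dishes and then fail in soil, where an unpromising combination may do several times better. Hosing may remove the hormone before enough penetrates an unscarified stone. That mechanism is conjecture, and the reversal rests on one other species, so marula could behave differently.

1. Take your hormone doses from the dish records. Read each combination separately, since an ingredient that helps in one mixture and harms in another can appear inert on average.
2. Calibrate acid exposure on spare stones. Try a range of times and cut samples open, looking for a worn endocarp with undamaged seeds. Work in a fume hood with full acid protection.
3. Randomly form six groups of about 70 stones: untreated, acid, gibberellin, IBA, acid plus gibberellin, and all three. Include the last group however badly it did in the incubator. These 420 stones can reveal large differences.
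4. Do all acid treatments first so that the hormones are not degraded. Neutralize, wash and dry afterward.
5. Give the gibberellin groups their soak, then drain and dry them. Dust with IBA last so that it stays on.
6. Sow in the nursery's own bags and loam, intermix the groups, and have staff water as they always do. Sheltering the bags from normal drainage would defeat the purpose.
7. Count for two months at minimum, continuing while seedlings are still appearing. Marula stones can produce several shoots, so score whether each stone has at least one live seedling.
8. Fit a binomial model to successes out of stones sown, with treatment, setting and their interaction when the dish data are included. If every group fails, check viability.

Write the protocol around the best treatment in bags. If a simple one holds up there, adopt it.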